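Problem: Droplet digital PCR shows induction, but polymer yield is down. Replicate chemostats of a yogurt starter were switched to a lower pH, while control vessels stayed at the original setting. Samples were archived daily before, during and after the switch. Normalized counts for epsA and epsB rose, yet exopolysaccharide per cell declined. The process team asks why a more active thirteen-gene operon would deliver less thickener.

Both assays sit at the front of the operon, in genes with regulatory roles. Neither measures the sugar transferases, polymerase or exporter. Those transcripts could be falling or unchanged, since termination, internal promoters and RNA decay can act unevenly along an operon. Precise droplet counting cannot make two targets representative.

1. List all thirteen genes by function and design an assay within each.
2. Run the archived series. Divide each target's concentration by the geometric mean of stable references, then calculate log2(acidified/control) for each gene and day.
3. Plot these with confidence intervals beside polymer per cell and a stress indicator, allowing for a lag.
4. Model log normalized concentration against gene, treatment, time and their interactions, with vessel and RNA sample as random effects. Interactions containing gene and treatment indicate disagreement.
5. Verify disagreements using direct gene-to-gene ratios and a second amplicon.

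If the genes split, report which follow the polymer. If all rise, investigate causes beyond RNA abundance. How often operons split is poorly known, so let the full panel decide.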